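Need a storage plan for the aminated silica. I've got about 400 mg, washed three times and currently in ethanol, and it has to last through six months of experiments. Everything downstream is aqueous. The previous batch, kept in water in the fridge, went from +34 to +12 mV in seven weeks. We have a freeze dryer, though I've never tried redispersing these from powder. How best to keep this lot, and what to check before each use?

Keep it in ethanol. Water promotes hydrolysis and loss of the aminosilane, which probably explains your last batch. Resuspend in fresh absolute ethanol at 10 to 20 mg/mL, split into about a dozen tightly sealed polypropylene tubes, and store at 4 °C.

For each experiment, warm a tube before opening, sonicate, and wash what you need twice into water. Use it that day.

Measure zeta potential and DLS size now and before each use, always under identical conditions, such as 1 mM KCl at pH 6. If zeta falls by 10 mV or size rises by 20%, check the pH, sonicate again, and switch tubes if it persists.

Freeze drying risks permanent aggregation. If you need powder, first test 10 mg from water containing 5% trehalose.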